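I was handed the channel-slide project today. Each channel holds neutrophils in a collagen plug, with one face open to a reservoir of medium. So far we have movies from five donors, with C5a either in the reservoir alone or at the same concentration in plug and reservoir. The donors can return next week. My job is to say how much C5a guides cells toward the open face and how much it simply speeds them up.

My first thought is to subtract one set from the other. But matching what we pipetted doesn't ensure matching free C5a. If the plug adsorbs some, my control contains a weak copy of the test gradient. A drift of 0.5 µm/min would cost me half of a 1 µm/min response. The evidence comes only from droplets, adsorption is untested, and consumption or edge effects might contribute, so I must measure our own drift.

I therefore need four conditions per donor: C5a in the reservoir (gradient), nowhere (baseline), everywhere (uniform), and in the plug (reversed).

I'll let x increase toward the open face. For each frame, v = mean[x(t+Δt) − x(t)]/Δt, s = mean(step length)/Δt, and the chemotactic index is v/s. Responses can fade within minutes, so I'll fix one analysis window from pilot time courses.

Once I've confirmed that baseline v is near zero, chemotaxis is v(gradient) − v(baseline), with confidence intervals across donors. Chemokinesis is s(uniform) − s(baseline). Reversed plugs should give negative v, although I can't expect a mirror image from cells with a different exposure history.

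I'll list v(uniform) by itself. If it's positive, subtracting it gives a conservative estimate, and finding no difference wouldn't rule out guidance. If it shows no drift, or we verify that free C5a is even, my first thought was fine.

Unstimulated cells barely crawl, so they can't expose artifacts that need movement. To cover that, I'll randomly rotate stimulated tracks about their starting points, staying away from the plug's boundaries, and check that observed v exceeds the resulting distribution.

Finally, every movie needs the same frame interval and stationary beads in the gel. Jitter inflates speed and lowers the index at very short intervals, while long intervals miss turns and raise it.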